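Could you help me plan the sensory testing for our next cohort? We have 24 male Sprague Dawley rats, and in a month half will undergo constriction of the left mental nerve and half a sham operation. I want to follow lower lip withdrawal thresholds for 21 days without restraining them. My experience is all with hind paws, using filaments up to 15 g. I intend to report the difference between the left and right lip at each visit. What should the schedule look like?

Make two changes first. Extend your filaments to 40 g, and make change from baseline on each side your outcome.

Rats inspect approaching filaments, so yours will need to be busy eating. Thresholds in that state can average 16–32 g, beyond your present kit.

1. Spend about 12 days teaching each rat to rear and eat a sweet biscuit continuously from your fingers. Take it away immediately after any snatch, since snatching resembles withdrawal. A submissive animal may need its cagemate nearby.
2. With ethical approval, fast the rats overnight before sessions, test in the home cage next morning, and feed them afterwards. Keep the fast and reward constant.
3. Obtain three baselines and confirm they lie within range. Allow for losing about 5% of rats that refuse hand feeding or always react to the lightest filament. Skip the first postoperative day.
4. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g, beginning at 8 g. As the rat eats, press perpendicular to the skin, away from the midline, until the filament just bends.
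5. Count flinches and quick withdrawals as positive. Slow turning or sniffing is negative. Repeat uncertain trials.
6. Go lighter after positives and heavier after negatives, gathering six responses around threshold per side. Assign and flag 40 g if nothing works.
7. Compute grams as 10^(X + 0.20k), where X is log10 of the final force and k is Dixon's tabulated value.

Plot both sides against their baselines and the shams. The uninjured threshold can roughly double within three weeks while the injured one holds steady, which your planned subtraction would misread as hypersensitivity. This pattern rests on one laboratory's work in males, so check it in your own plots.

Constriction may produce no mechanical hypersensitivity at all. Consider also timing grooming for one minute after an ethyl chloride swab to the chin of fed, resting rats. Do this more than weekly, as cold sensitivity may be brief.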